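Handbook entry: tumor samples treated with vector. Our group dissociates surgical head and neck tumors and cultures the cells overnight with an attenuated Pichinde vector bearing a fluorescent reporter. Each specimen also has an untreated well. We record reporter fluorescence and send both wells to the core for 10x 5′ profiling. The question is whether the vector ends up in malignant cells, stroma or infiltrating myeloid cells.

1. Request the core's normal oligo-dT protocol and at least 30,000 reads per cell. Pichinde RNA is untailed, which makes special primers seem essential, but the normal protocol captures it regardless.
2. Give the core a human reference extended with annotated NP, GP, L, Z and reporter coding sequences. This is the essential change, since vector reads otherwise go uncounted.
3. Run one specimen as a pilot, preferably one already sequenced. Experience comes from blood cells, so check tumor results against fluorescence.
4. Confirm that the untreated well is negative, then examine the treated well's empty droplets and lymphocytes. Dying cells release RNA, and only treated material reveals that contamination.
5. Count any cell with a vector transcript as positive, using a stricter cutoff if background warrants it. Report fractions by patient and cell type, with normalized NP among positives alongside, because frequency and amount can differ. Neither proves virus production.
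6. Turn to custom primers only when fluorescent samples repeatedly give little vector signal, because only then is there reason to suspect capture.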